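Enzymologists watching a polymerase slowly extend a mismatch would expect the nucleotide concentration giving half-maximal speed to measure binding affinity. It can understate affinity badly, possibly because a second nucleotide speeds the reaction. The curve still fits well: a process missing from an equation simply distorts the terms that remain.

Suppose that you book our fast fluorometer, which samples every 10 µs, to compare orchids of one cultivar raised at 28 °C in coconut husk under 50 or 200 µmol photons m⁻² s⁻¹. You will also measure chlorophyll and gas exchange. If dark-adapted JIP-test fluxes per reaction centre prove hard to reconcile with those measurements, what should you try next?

Look for the missing process. Where the binding equation may be missing a second nucleotide, the JIP-test omits excitation passing between photosystem II units. That transfer flattens the initial rise, so the fluxes, like the affinity, are understated. Your dimly grown plants are probably affected most, and could falsely appear less active per centre.

Light-dependent connectivity can produce or invert a treatment difference. Although the enzymologist needs a separate binding experiment, you can start with your existing files. Export fluorescence at 50, 100 and 300 µs, 2 ms (FJ) and maximum (Fm), and calculate each trace's curvature:

C = (WE−W)/[VJ×W×(1−WE)]

Here W = (F100−F50)/(FJ−F50), WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5) and VJ = (FJ−F50)/(Fm−F50).

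Inspect traces with negative or extreme C, then multiply each trace's fluxes by its 1 + C. The correction has limited validation, so we recommend testing and reporting both sets, and checking which agrees with chlorophyll content and CO₂ gain per absorbed photon.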